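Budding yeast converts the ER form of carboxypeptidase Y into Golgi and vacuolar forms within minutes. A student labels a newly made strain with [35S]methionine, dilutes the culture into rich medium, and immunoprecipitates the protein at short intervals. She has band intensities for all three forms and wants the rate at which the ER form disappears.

Each precursor band records labeled protein made minus labeled protein moved onward: dP/dt = s − kP, where s is labeled synthesis. The observed fractional loss is therefore k − s/P, which understates k until s reaches zero. Dilution does not guarantee that. Some trypanosome lines go on labeling for up to 30 minutes, although this yeast may not. To force s to zero, supply cycloheximide as the chase begins. First sum all three forms in closely spaced early samples, with and without the inhibitor, and leave it out if the untreated sum holds steady.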